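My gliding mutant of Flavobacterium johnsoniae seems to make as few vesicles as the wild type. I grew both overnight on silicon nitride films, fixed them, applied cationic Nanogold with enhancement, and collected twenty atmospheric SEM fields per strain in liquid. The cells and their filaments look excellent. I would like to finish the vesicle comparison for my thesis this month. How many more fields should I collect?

Change the staining before collecting more fields. Enhanced Nanogold leaves vesicles hard to see even when filaments look excellent, so extra images would repeat the same undercount.

Prepare new dishes through enhancement, then counterstain their membranes in a fume hood. Start with a rinse in 0.15 M cacodylate plus 2 mM calcium chloride (pH 7.4). Washing with distilled water after each stain, use 2% osmium tetroxide with 1.5% potassium ferricyanide in that buffer (20 minutes), filtered 1% thiocarbohydrazide (20 minutes), 2% aqueous osmium tetroxide (30 minutes), 2% aqueous uranyl acetate (overnight, 4 °C) and 0.4% lead citrate (2 minutes). View them at 30 kV beneath about 10 mg/mL glucose.

Nobody knows what fraction still escapes detection, so accept low numbers only if a known overproducer shows vesicles in your hands. Run that control with gold alone too, stain uninoculated medium to identify deposits, and look for budding by negative-stain TEM. In your thesis, present the results as vesicles retained near the film, both per cell and per 100 µm².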